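"No proton channel here" would be a hasty verdict on a small immune cell from a mouse tumour. Its currents are so slight that electrical leak shifts their apparent reversal voltage, and genuine recordings can fail the standard criteria.

Real drug pockets in membrane receptors can similarly miss a simulated-probe score established for soluble proteins, probably because competing sites draw probes away. Both standards were fitted to convenient positives and misjudge the rest.

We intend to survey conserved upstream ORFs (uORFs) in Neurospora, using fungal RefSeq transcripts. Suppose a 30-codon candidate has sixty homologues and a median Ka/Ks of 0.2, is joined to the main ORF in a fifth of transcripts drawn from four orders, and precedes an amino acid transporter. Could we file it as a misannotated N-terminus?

That would close the case on one departure from the ideal, which is how whole classes of unusual positives get lost. The joined transcripts resemble the displaced voltage or low score: a true case might produce them, here through alternative splicing. We could be writing off a regulator. Low Ka/Ks fits either explanation.

Plant regulators can show fusion in about a quarter of homologues across distant lineages, so a widespread minority doesn't settle the matter. Whether fungi behave alike needs checking.

1. Measure the fused fraction for known fungal regulators, such as the arginine attenuator peptide, using ten or more transcripts each.
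2. Choose a cutoff that keeps them. The plant value, 0.3, is only a starting point.
3. Record candidates slightly below it as unresolved.
4. Compare their native and frameshifted leaders in reporters, preserving start and stop and correcting for mRNA.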